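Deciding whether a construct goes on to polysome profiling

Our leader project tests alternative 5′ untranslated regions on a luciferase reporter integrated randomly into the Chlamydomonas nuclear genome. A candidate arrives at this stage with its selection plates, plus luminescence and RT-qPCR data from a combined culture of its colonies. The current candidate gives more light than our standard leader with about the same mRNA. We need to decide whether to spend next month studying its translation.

Establish the mRNA difference before booking gradients. Combined cultures are often dominated by non-expressers, which can leave transcript signal near background while luciferase still distinguishes the leaders. Flat mRNA in such cultures does not establish a translational effect.

1. Transfer about 160 random colonies per leader into 200 µL TAP in 96-well plates and grow them for three days. Match the counts so that neither leader gets more chances at an exceptional clone.
2. Read luminescence, subtract the untransformed parent's value and normalize to chlorophyll fluorescence (excitation 440 nm, emission 680 nm). Score the positive fraction, f. It cannot be assumed, since it spans under 5% to about 80%.
3. If positives are rare, choose each leader's five strongest clones, which lifts the RNA signal above background. Expect to need about 5/f colonies, and extend both screens equally if necessary. You may skip enrichment if both leaders give mostly positives.
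4. Grow the chosen clones individually and assay them again, because they can go silent quickly.
5. Mix equal cell numbers and isolate DNase-treated RNA. Repeat from independent transformations, because a mixture counts as one biological sample.
6. Subtract reference Cq from transgene Cq to get ΔCq. Candidate ΔCq minus standard ΔCq gives ΔΔCq, and relative mRNA is 2^(−ΔΔCq).
7. Scrape together each leader's leftover colonies, grow them overnight and read luciferase. Report this and f beside the mRNA ratio, which covers only top expressers and overlooks clones making RNA without working enzyme.
8. Make sure that amplification is well separated from parental and no-reverse-transcriptase controls, and that mRNA follows activity among cultures of each leader. The concern about pools is thinly documented and other labs' results vary, so it needs checking here.

If mRNA rises about as much as activity in the same cultures, transcript abundance could explain the gain. If activity still clearly outpaces reliably measured mRNA, translation is worth investigating.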